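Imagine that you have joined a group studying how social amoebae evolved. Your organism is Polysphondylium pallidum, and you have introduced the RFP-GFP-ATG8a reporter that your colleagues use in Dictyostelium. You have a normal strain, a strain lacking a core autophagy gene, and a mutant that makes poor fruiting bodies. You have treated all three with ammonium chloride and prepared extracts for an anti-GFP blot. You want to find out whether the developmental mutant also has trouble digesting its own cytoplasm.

There are two fluorescent proteins in that reporter, side by side, and nothing guarantees that the cell will separate them. In Dictyostelium treated this way, ATG8a can be lost while RFP and GFP remain together, at about 54 kilodaltons, with no free GFP to be seen. Suppose your amoeba does the same. If you call that band half-digested material and measure the familiar one at 27, you get next to nothing for every strain, and you miss any defect.

Now, that pattern is known from one construct under one treatment, and your species might release free GFP. So you let your controls identify the product.

First, run treated and untreated samples of each strain. The Dictyostelium recipe is 100 millimolar ammonium chloride, given twice for two hours each, to slow the lysosomes so that product collects. Take that as your starting point.

Second, calculate your fragment sizes, linkers included, and keep the blot whole from 20 to 100 kilodaltons.

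Third, use antibodies against GFP, RFP and, if you have one, ATG8a. The uncut reporter, around 70, reacts with all three. The joined pair reacts with GFP and RFP antibodies. Free GFP reacts with anti-GFP alone.

Fourth, and this decides everything, ask which fragment weakens in your autophagy-deficient strain. It doesn't have to vanish. If it is the pair, measure it on the anti-GFP blot, subtract background, and divide by the pair plus the uncut reporter. If free GFP appears and also depends on autophagy, add it above and below the line. That gives you a reasonable index for strains treated alike, though it won't tell you how fast they degrade anything.

Finally, go to the microscope. Count red-only dots, the autolysosomes, and divide by red-only plus yellow dots. If your mutant is low on the blot, you should expect it to be low here too, though not necessarily by the same amount.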